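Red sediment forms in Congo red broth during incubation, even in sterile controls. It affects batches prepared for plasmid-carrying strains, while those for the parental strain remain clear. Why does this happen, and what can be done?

The likeliest cause is the selection antibiotic, since it goes only into the plasmid strains' medium. Gentamicin can precipitate Congo red, probably because the cationic drug pairs with the anionic dye, and other aminoglycosides such as kanamycin and streptomycin may do the same. If you use a different class, check for an acidic stock or other additions unique to those batches, particularly calcium or magnesium salts.

To confirm, incubate sterile dye broth alone and with each additive separately, including any inducer or solvent. After the usual incubation, spin the tubes, look for a red pellet and read the supernatants at about 490 nm.

The most reliable fix is to grow with selection but without dye, then stain afterwards. Wash the cells in PBS, resuspend at matched density in 20 to 40 µg/mL Congo red for 30 minutes, spin and read the supernatant against a cell-free control. If dye must be present during growth, select in the starter culture only, resuspend it in antibiotic-free broth, and omit the offending antibiotic from every dye-containing culture and control. Check plasmid retention at harvest by plating with and without antibiotic. An unstable plasmid may need another marker, such as carbenicillin resistance if the host is suitable and the drug passes the sterile test.

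Avoid filtering out the sediment, as that can remove both dye and antibiotic. Earlier comparisons are worth repeating with an empty-vector control in identical medium, because precipitated dye would have counted as binding, and subtracting a sterile blank won't reliably correct that.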